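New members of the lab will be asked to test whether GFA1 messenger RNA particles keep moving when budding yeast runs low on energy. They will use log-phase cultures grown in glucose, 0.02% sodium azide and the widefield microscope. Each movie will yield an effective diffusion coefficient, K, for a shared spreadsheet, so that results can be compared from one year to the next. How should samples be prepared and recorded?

1. Always deliver azide by the wash procedure below. In glucose-grown budding yeast, adding it straight to the culture slows GFA1 particles about twice as much, for reasons still to be pinned down, so equal doses do not make entries comparable.
2. Pellet the cells and resuspend them in 1 mL of sugar-free medium. Wash four more times, using two 2-minute spins at 6000 rpm followed by two 1-minute spins. Fixed handling keeps users consistent.
3. Divide the cells between 2% glucose medium with 0.02% azide and the same medium without it, at equal density and about pH 5.8. The control then shares all the handling.
4. At 30 minutes, film for one minute at 0.5-second intervals, so that exposure times match.
5. Enter 1 − K(treated)/K(control) with the full procedure, so that later readers know what they can compare.
6. Record the result as "slowing under azide". The treatment cuts ATP by roughly 70% but also lowers internal pH by about one unit, so reserve "ATP-driven" for claims with further evidence.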